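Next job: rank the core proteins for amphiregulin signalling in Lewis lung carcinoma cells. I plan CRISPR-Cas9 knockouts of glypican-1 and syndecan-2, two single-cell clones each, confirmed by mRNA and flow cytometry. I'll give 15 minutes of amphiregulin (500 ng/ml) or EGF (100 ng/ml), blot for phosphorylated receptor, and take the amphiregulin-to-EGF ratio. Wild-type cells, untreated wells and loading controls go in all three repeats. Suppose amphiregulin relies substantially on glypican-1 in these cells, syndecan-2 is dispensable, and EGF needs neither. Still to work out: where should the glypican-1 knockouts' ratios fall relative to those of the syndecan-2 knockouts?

Let's start with the doses. Amphiregulin at 500 ng/ml is roughly 45 nM, and EGF at 100 ng/ml is about 16 nM. Could we be flooding the receptor and bypassing glypican-1? EGF binds with an affinity of around a nanomolar to a few nanomolar, so it is near saturation, but amphiregulin binds tens to hundreds of times more weakly. That leaves room for a co-receptor to matter, while EGF gives us a reference for receptor capacity. Ligand also greatly outnumbers receptors in an ordinary well, so it won't run out in fifteen minutes.

Next we ask whether cloning or off-target editing could set the ranking. Clones might differ twofold in EGFR abundance, but that affects both responses and largely cancels in our ratio. To erase or reverse a substantial effect, we would need an amphiregulin-selective change of similar size in both clones of one genotype. That is possible but unlikely, and re-expressing glypican-1 would check it.

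We therefore expect both glypican-1 knockouts to have clearly lower ratios than the syndecan-2 knockouts, which should sit near wild type. If glypican-1 supports half the response, their background-subtracted ratios should be roughly half as large.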